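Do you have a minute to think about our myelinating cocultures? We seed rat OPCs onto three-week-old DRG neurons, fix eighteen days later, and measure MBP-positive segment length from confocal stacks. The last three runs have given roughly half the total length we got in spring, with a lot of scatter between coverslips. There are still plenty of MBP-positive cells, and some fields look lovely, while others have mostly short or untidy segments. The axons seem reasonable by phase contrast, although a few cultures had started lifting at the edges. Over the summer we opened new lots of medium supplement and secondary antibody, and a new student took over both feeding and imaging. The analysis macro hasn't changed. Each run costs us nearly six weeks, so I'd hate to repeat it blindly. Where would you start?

My best bet is that feeding is disturbing the axon bed, given the lifting edges and patchy results. Before another run, though, have an experienced imager and the student each image the same spring and recent coverslips, blinded, with spring settings and a fixed grid of fields. If the gap between seasons disappears, it's the imaging. Allow for fading in the old slides.

These are the causes I'd consider, in order:

1. Rough feeding or drying can damage axons that still look fine by phase. Stain spare coverslips for neurofilament and MBP, and see whether poor fields have sparse, bundled or beaded axons. Watch a feed, aiming for gentle half changes of warm medium down the wall every two to three days, a few wells at a time. Check the coating too, and fill outer wells with sterile water to limit evaporation.

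2. Field selection or acquisition may have changed. An unchanged macro will fragment dim sheaths, so overlay its masks on the raw images and hand-trace a few. Compare pixel size, laser power, gain and stack depth in the metadata.

3. The new supplement may support differentiation but poor wrapping. This moves to the top if MBP-positive cells sit on healthy, dense axons without ensheathing them. Check the formulation and storage, make fresh additives, especially T3 if you use it, and compare lots.

4. The new secondary may be weaker, although that should dim all fields. Compare it with a proven antibody on sister coverslips, and titrate or replace it.

If those checks don't settle it, split the next preparation between two feeders and two supplement lots (the spring lot, if any remains), with at least four coverslips per combination. Any spare mature DRG cultures would save you three weeks. Fix extras around day ten for an early look. If every group does badly, turn to OPC quality and seeding density, and stagger a second DRG preparation now so it's ready.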